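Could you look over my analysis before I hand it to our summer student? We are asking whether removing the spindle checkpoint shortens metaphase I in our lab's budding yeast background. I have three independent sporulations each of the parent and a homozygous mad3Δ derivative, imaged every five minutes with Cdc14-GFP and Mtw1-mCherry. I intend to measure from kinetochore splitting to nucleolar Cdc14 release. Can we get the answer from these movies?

Yes, your plan suits these strains. Cdc14 becomes a misleading anaphase I marker when MAD1 or MAD2 is deleted, because release then often comes before kinetochore splitting. Those mutants need scoring by bulk Rec8 loss. Your deletion is mad3Δ, in which release follows splitting just as it does in the parent, so you can use the movies you have.

Have the student mark the first frame with two distinct Mtw1 clusters and the first frame in which Cdc14 disperses from the nucleolus. Subtracting the first time from the second gives that cell's metaphase I duration. Agree on both scoring rules beforehand, and hide the genotypes in the file names so that expectations cannot sway borderline calls.

Plot the individual durations, then calculate a mean for each sporulation. Compare the strains using those replicate means, and report the difference with a confidence interval. State the five-minute frame spacing, since it limits the precision of each call. You should expect a shorter metaphase in mad3Δ, and you can read it as earlier anaphase onset relative to splitting.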